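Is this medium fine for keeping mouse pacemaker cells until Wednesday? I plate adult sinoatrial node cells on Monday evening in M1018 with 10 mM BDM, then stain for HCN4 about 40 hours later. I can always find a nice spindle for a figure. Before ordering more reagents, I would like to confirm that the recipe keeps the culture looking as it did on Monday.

Probably not. Expect widespread shortening and rounding by Wednesday, just as with no uncoupler. Your nice spindles are likely the few that escape. Order (S)-nitro-blebbistatin and use 20 µM, which maintains both length and spindle fraction. Regular blebbistatin, near 6.5 µM, maintains length but sacrifices some spindles.

Experience differs among labs, so split your isolations among the supplements and a drug-free control. Image random, wide fields at 0 and 40 hours, then compare midline lengths and 100 × elongated cells / all cells. Keep every rounded cell in that denominator.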